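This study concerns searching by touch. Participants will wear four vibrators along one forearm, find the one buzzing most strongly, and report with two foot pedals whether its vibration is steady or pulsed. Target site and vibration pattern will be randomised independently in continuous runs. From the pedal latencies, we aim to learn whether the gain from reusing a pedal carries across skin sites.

Adjacent trials alone could hide carry-over that emerges later. That possibility rests on sparse visual evidence, so we will test it for touch. One mixed model will include pedal match, site match and their interaction for eight preceding trials. Declaring the gain site-bound will require excluding meaningful cross-site gains both one trial back and averaged over two to eight back.

We will also substitute a summed predictor, multiplying each pedal match (±0.5) by λ^(lag−1) and a spatial weight. AIC will compare uniform, same-site-only and exp(−distance/σ) weights, with retention λ and range σ fitted per participant. Held-out runs will check the predictions.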